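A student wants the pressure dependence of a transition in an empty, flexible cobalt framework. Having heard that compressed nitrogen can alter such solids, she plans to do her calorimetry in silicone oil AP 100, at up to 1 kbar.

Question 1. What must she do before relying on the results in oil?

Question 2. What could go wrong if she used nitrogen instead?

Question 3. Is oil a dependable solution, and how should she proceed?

Answer 1. She must compare the sample before and after the complete pressure and temperature program, using a wide ambient-pressure calorimetry scan and room-temperature diffraction. A peak that moves or shrinks, or any new reflection, marks the recovered solid as a new material.

Answer 2. She could end up combining data from two materials. Nitrogen runs near 1 kbar leave ZIF-4(Zn) with a transition about 50 K higher and roughly ninety percent less entropy change per gram. Long runs also turn part of it into a dense polymorph. Something comparable is conceivable for her cobalt framework if nitrogen enters its pores.

Answer 3. A fluid that stays outside the pores is a sensible starting choice, but it does not guarantee that the framework survives compression unchanged. If hers changes, she should separate the datasets, fit only pressurized points and divide the exposed entropy change by the active fraction from diffraction, obtaining a minimum if some inactive mass escapes counting. She should start with oil on a small portion, and merge fresh and pressure data only if the before-and-after measurements match and the ambient point falls on the pressurized line.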